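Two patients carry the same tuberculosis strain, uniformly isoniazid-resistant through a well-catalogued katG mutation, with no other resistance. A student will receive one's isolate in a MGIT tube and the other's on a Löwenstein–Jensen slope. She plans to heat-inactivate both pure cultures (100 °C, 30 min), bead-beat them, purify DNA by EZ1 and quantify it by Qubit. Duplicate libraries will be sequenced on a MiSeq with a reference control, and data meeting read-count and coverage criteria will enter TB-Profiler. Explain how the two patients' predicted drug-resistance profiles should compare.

TB-Profiler predicts resistance by matching sequence variants to a mutation catalogue. For broth versus solid medium to matter, it would have to change which variants are present or leave resistance genes unread. Culture can shift the proportions in a mixed population, but these isolates are pure and uniformly resistant, so there is no susceptible subpopulation to favour. The media may yield different amounts of DNA, but the sequence is the same, and purification, quantification and the coverage criteria ensure adequate data from each. Both patients' profiles should therefore be identical across duplicates: isoniazid resistance from the same katG mutation, in essentially all reads, with no other resistance predicted.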